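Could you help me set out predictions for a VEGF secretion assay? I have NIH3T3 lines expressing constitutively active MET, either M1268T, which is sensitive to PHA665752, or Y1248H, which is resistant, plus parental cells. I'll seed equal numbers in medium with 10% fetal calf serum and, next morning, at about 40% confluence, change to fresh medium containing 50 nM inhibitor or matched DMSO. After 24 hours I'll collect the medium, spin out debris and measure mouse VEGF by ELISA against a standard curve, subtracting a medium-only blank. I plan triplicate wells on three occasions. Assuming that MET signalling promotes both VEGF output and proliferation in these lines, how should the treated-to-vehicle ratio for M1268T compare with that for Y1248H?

The M1268T ratio should be clearly below one and lower than the Y1248H ratio, which should stay near one. Parental cells should also change little.

At 50 nM, PHA665752 should inhibit the sensitive receptor while largely sparing the resistant one. VEGF in the medium reflects both secretion per cell and the number of cells present over the 24 hours, so could slower growth account for part of the drop? It could. If vehicle cultures roughly double, complete arrest alone would give a ratio of about 0.7, and partial slowing, which is more likely in 10% serum, would give something nearer one. However, reduced growth and reduced secretion both lower the M1268T ratio, and Y1248H escapes both, so the predicted ordering holds.

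Cell number becomes important if you go on to say how much less each cell secretes. For that, count cells at the medium change and at harvest, and divide VEGF by the average. Under your assumption, the corrected M1268T ratio should move towards one but remain below that of Y1248H.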